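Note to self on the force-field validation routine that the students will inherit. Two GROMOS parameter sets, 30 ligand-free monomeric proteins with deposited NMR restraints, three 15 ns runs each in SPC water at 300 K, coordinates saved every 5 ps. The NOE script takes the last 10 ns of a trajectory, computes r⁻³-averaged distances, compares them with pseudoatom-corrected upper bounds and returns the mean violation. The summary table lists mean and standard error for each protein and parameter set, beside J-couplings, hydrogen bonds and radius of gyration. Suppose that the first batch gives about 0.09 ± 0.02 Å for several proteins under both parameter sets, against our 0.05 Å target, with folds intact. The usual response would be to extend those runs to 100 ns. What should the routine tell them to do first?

Longer runs pull in two directions. They sample rare close contacts, which relieves violations, but they also allow drift from the NMR structure, which adds them. With folds intact and both parameter sets giving the same excess, limited sampling is plausible, but so is something in the analysis they share.

Saving every 5 ps gives 2,000 frames per window, which is ample. Discarding too little would retain the starting structure and discarding too much would starve the average, and 5 ns out of 15 is a reasonable compromise. Pseudoatom corrections are already included. Switching to r⁻⁶ would lower the violations, but r⁻³ is defensible on this timescale, and changing it to meet a target would validate nothing.

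That leaves how much sampling enters each average. A single frame would violate many bounds that a full ensemble satisfies, while averaging over unrelated or unfolded states could hide real faults. As described, the script sees only one 10 ns window at a time, and the table then averages the three scores. A contact that is close in one run and distant in two is therefore penalized twice, even if the combined ensemble satisfies it. The experiment averages over molecules before any bound is derived, and these folded replicas should be treated likewise.

Both the conversion to distance and the positive violation are convex, so the pooled score cannot exceed the mean of the separate scores. That direction is certain, but reaching 0.05 Å is not, because replicas that violate the same bounds will gain little.

The routine should first have them pool the last 10 ns of all three runs for each protein and parameter set, average r⁻³ over those 30 ns, and only then convert to distances and score violations. Only proteins still above target become candidates for longer runs.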